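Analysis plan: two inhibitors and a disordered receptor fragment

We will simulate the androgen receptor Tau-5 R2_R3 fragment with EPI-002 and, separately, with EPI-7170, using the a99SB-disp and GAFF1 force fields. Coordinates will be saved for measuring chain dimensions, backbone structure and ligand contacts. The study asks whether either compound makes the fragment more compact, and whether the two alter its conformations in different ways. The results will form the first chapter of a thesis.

Reference. All ligand effects will be measured against a separate apo simulation. In this fragment, unbound frames are about 1 Å more expanded than apo, enough to account for all the compaction that a bound-versus-unbound comparison suggests.

Sampling. The apo system and both ligand systems will share one REST2 protocol: 16 replicas spanning solute temperatures of 300–500 K, 4.0–5.0 μs per replica, a 7.5 nm box and 20 mM NaCl. We will analyze the 300 K replica.

Classification. A frame will count as bound when any protein heavy atom is within 6.0 Å of any ligand heavy atom. All other frames in the ligand runs will count as unbound.

Size. We will tabulate mean radius of gyration (Rg) for bound, unbound and apo frames, with blocking errors. Where unbound and apo differ beyond error, as we expect, we will report both and try longer runs or independent repeats before claiming a size change. The gap could reflect a ligand preference for compact shapes combined with binding timescales, or slow sampling that also affects the apo run.

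Helicity. Because compact helical states can gain population at constant mean size, we will compute Sα = Σ(1 − x⁸)/(1 − x¹²) for each frame. The sum runs over six-residue windows, and x is the Cα RMSD from an ideal helix divided by 1.0 Å.

Joint distribution. We will plot F = −kT ln P(Rg, Sα) for apo and for each bound ensemble. The compact helical region will start as Sα > 6.0 and Rg < 1.3 nm, be adjusted to the apo surface, and then be applied identically to every ensemble. We will repeat the comparison over a range of Sα cutoffs.

Decision. We expect a clear gain for EPI-7170 and a difference within error for EPI-002. The chapter will credit a compound with promoting compact helical states when its bound population exceeds apo beyond error across those cutoffs.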